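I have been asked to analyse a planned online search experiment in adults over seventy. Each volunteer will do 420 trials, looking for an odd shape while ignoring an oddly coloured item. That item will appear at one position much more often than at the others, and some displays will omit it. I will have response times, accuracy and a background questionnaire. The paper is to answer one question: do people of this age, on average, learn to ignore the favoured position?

The obvious score is each volunteer's mean response time with the distractor at a rare position minus their mean with it at the frequent one. Is there any reason to do more?

I know where that score causes trouble. In online colour-singleton tasks of about this length it ranks people unreliably, particularly once outliers are removed, and it correlates with capture calculated from the same trials. If I were relating it to the questionnaire, I would need its reliability with and without outliers and then, if that were adequate, an adjustment for capture from separate trials.

But this paper asks only about the average. Learned suppression is robust for a group even when the ordering of its members is unstable, and the noise in individual scores is already reflected in the standard error of their mean.

So I will calculate the plain difference for everyone, report its mean and 95% confidence interval, and run a paired t test. If responses are clearly faster with the distractor at the frequent position, I will conclude that this age group learned to suppress it.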